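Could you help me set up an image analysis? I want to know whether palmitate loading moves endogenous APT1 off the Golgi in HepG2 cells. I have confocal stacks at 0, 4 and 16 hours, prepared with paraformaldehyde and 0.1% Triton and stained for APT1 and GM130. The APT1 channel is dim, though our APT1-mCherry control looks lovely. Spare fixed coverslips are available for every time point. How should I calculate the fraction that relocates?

Most people would draw a GM130 mask and divide the APT1 intensity inside it by the whole-cell value. Here, that could be a ratio of two backgrounds, because Triton staining can reveal overexpressed APT1 yet miss the native protein. Your starting compartment is doubtful too. Fluorescent tags appear to produce the Golgi pattern, whereas endogenous APT1 is mainly mitochondrial.

Restain before calculating anything. Quench the spares and, in place of Triton, give them 30 minutes in 5% SDS, 10 mM Tris base, 1 mM EDTA (pH 9.0), followed by 5 minutes submerged at 95°C. After cooling and at least three PBS washes, block overnight in 0.5% BSA and label APT1 alongside TOM20 and GM130.

This retrieval has had mixed success elsewhere, so run APT1-depleted cells through both preparations and keep the one whose signal depends on APT1. Check that both markers survive. Then measure background-corrected signal in mitochondrial and Golgi masks over time. Report these as fractions of retained signal, since SDS could wash out protein that moved into the cytosol.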